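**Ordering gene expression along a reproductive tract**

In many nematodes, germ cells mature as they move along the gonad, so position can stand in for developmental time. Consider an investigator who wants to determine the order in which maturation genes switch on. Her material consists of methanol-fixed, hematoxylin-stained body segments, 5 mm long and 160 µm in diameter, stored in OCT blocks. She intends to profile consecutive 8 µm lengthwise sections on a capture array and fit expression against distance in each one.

Those curves are interpretable only if each section follows the segment at a steady depth. An oblique cut passes from body wall into gonad and out again, so a change of tissue can resemble a change of stage. Aligning the block face with the blade gives no protection, because the segment may have frozen sloping or curved beneath it.

For diameter d, length L, tilt θ and section thickness t, a straight segment provides about (d − L tan θ)/t complete sections. Here that means 20 when level, nine at 1° and none at about 1.8°. The remedy is to cut a plane first and then place the specimen on it.

1. Freeze plain OCT onto the chuck, and section it until an unbroken flat area exceeds the specimen's size.
2. Lock the head angle and mark the chuck's rotation. The bed stays parallel to the cut only while both are preserved.
3. Guided by the stain, recover the segment while keeping it cold. Remove all the old OCT you can, since a lump underneath recreates the slope.
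4. Set the segment down in contact from end to end. Allow a bowed one to soften just enough to settle.
5. Apply a little chilled OCT and freeze promptly, keeping the bed solid.
6. Retract the head, return the chuck to its mark and allow the temperature to equilibrate. Advance at 8 µm and collect from the earliest tissue. Avoid overlapping the sections' OCT, which can weaken attachment.

A level segment shows both ends within a few sections. A short, migrating profile signals tilt, and separate islands suggest bowing.

The benefit is supported only qualitatively, and safety for unfixed tissue is unestablished. Practice on spares, and compare RNA integrity with and without the transfer, pooling sections from two or three pieces per extraction.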